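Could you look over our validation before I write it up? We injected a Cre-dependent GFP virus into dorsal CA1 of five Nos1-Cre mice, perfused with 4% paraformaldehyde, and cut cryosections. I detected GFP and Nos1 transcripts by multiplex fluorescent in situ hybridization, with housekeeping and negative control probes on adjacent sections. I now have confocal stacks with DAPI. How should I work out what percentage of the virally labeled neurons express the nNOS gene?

Routine 4% paraformaldehyde can hide nNOS protein from antibodies, probably by masking its epitopes. That is why immunostaining counts in the hippocampus call for brief 1% fixation. Your probes bind RNA, however, so access to the protein has no bearing on your signal. Your fixation is standard for hybridization, and you can score the stacks you have.

First, confirm that the housekeeping probe labels the tissue evenly. Use the negative probe to set how many puncta a cell needs to count as positive, and settle that cutoff before examining overlap. Next, outline GFP-positive cells with the Nos1 channel hidden, using DAPI to separate neighbors. Reveal Nos1 and score it in individual optical planes, so that puncta above or below a cell are not credited to it.

For each mouse, calculate 100 × cells positive for both transcripts / all GFP-positive cells. Report the five values with their mean and spread, and describe the result as Nos1 mRNA expression. If overlap is low despite good probe controls, check for viral leak in injected Cre-negative mice.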